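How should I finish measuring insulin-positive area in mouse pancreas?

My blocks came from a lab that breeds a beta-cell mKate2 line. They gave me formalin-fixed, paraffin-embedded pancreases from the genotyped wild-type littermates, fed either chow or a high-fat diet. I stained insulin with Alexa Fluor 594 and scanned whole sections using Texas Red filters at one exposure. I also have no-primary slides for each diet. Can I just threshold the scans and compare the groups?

Set your cutoff using the no-primary slides from both diets, then apply it unchanged to every scan. Pick a level that leaves those controls nearly blank, and inspect a few overlays to see that the stained islets are captured. Ordinary thresholding suits your material.

The answer would differ for animals carrying the transgene. mKate2 can come through formalin and paraffin still fluorescent, and it shows up in Texas Red images without any antibody. Any bright reporter lying outside the insulin stain would enlarge the measurement, so you would check an unstained section and use a separate channel. Your mice are genotyped wild types, which means they have no mKate2 to contribute. Alexa Fluor 594 is fine.

Outline the pancreatic tissue, leaving out fat, lymph nodes and damaged edges. Calculate 100 × insulin-positive area ÷ pancreatic area, using several well-spaced sections because islets are unevenly distributed. Combine those into a single percentage for each mouse, and compare the diets with the mouse as your experimental unit.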